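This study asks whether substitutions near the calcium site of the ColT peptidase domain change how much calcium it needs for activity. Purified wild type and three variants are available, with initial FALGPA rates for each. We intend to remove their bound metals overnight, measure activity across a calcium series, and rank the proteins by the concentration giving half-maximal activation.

Midpoints are meaningful only if depletion is reversible. We will therefore strip with 10 mM EDTA, desalt, and titrate calcium with 10 µM ZnCl₂ present in Tricine buffer, because recovery requires both metals. Phenanthroline losses resist either metal and both together, so flat curves could be misattributed to the substitutions. We will fit v = baseline + amplitude × [Ca]/(K + [Ca]), leaving the baseline free, since substantial activity survives and rescue is only a few-fold. Because results vary among labs, a pilot of both chelators will check each protein's recovery against its supplemented mock.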